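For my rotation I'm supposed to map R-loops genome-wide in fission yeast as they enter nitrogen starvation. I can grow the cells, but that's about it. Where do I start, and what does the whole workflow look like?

Start with a DRIP-qPCR pilot, which uses the S9.6 antibody to capture RNA:DNA hybrids, then move to sequencing. Ask a labmate to supervise your first run of a published pombe protocol.

- Grow a prototrophic, heterothallic strain in EMM, wash into nitrogen-free EMM, and collect triplicates at perhaps 0, 30, 120 and 360 minutes.
- Digest the walls, extract DNA gently without RNase A, and fragment it.
- Save input, then immunoprecipitate with and without RNase H pretreatment, which should erase real signal.
- Check rDNA and tRNA genes by qPCR, with an rnh1 rnh201 double deletion as a positive control.
- Check rapidly induced starvation genes too, since their hybrids might not survive extraction even when controls work. If they're blank, try crosslinked immunoprecipitation of tagged RNase H1 (R-ChIP), with a starved untagged control, before sequencing.
- Sequence 10 to 20 million read pairs per library, align with Bowtie2, call peaks with MACS2, and compare with DiffBind.

Add a spike-in before immunoprecipitation and save cells for RNA-seq, because starvation reduces transcription globally.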